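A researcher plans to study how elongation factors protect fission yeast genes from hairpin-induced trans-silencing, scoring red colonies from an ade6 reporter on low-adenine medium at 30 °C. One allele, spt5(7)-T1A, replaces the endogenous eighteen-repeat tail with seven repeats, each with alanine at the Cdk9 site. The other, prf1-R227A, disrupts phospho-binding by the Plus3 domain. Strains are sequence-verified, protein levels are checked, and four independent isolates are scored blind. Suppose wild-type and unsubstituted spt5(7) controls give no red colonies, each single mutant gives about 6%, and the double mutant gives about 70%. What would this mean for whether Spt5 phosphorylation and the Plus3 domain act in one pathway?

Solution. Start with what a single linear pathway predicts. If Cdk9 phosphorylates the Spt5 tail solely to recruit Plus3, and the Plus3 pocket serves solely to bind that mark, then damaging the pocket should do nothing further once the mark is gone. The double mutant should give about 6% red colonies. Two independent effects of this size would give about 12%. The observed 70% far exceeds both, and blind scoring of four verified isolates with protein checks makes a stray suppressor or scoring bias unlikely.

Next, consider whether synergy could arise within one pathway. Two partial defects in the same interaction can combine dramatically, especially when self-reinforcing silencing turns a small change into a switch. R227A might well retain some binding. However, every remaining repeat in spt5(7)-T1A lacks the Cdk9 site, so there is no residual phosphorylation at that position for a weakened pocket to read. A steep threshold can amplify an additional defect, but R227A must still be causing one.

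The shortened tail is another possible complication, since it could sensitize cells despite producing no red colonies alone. Does any strain here show what R227A does when phosphorylation alone is missing? None does. The double mutant is really a triple mutant, with the site and pocket altered and eleven repeats gone. A full tail might buffer whatever additional defect R227A causes, so that the two mutations together would give only about 6%. The unsubstituted control cannot exclude this, because a score of zero hides any loss of reserve.

The 70% therefore risks being a product of the short tail, and pathways should not be assigned yet. Build T1A in all eighteen repeats at the endogenous locus and score it with and without prf1-R227A. A double mutant resembling the singles would support a shared pathway, whereas persistent synergy would make separate contributions more plausible.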